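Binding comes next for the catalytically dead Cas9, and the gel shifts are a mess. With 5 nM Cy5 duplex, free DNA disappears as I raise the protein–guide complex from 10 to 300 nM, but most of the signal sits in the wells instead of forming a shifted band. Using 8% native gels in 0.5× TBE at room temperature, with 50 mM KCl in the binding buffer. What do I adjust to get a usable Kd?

Your complex is most likely aggregating or piling onto DNA nonspecifically at low salt. Try 20 mM HEPES pH 7.5, 150 mM KCl, 5 mM MgCl2, 1 mM DTT, 5% glycerol, 0.01% Tween 20 and 50 µg/mL heparin. Keep heparin constant, since it can affect the apparent Kd.

The next suspect is guide-free dCas9, which is sticky. Refold the guide, preincubate it at 1.5 to 2 times the protein concentration for 10 minutes, and spin hard before adding DNA. An 8% gel also slows entry, so use 5%, run cold, with 2 to 5 mM MgCl2 in both gel and EDTA-free Tris-borate buffer.

To distinguish these quickly, run 100 nM complex on the new gel in old and new buffer, each with and without extra guide. Include a nontarget duplex, which will also stick in the wells if trapping is nonspecific. If nothing helps, clean up the protein by size exclusion.

You also need less DNA, because the Kd is probably around 1 nM or lower. Use 0.1 nM if detectable, titrate about 0.03 to 100 nM complex, and fit the quadratic binding equation. Compare one and three hours at 37 °C to check equilibration.

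If the midpoint still tracks DNA concentration, report an upper limit or switch to filter binding with radiolabelled DNA.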